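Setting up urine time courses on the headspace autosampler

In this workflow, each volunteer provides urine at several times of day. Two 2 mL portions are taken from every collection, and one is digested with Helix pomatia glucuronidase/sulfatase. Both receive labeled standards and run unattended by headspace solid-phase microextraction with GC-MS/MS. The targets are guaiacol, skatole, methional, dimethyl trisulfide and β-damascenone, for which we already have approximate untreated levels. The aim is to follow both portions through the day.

Most people would first copy the untreated standard mixture and add extra guaiacol, since phenols are known to form conjugates. That leaves other targets badly underspiked. Digestion can increase methional, dimethyl trisulfide and damascenone ten to thirty times despite their lack of an obvious conjugation site. The change occurs in the sample, so a different extraction or detector does not remove it.

1. Give each target a starting fold increase. Use about 3 for skatole, 10 for methional, 15 for dimethyl trisulfide, 30 for damascenone and 600 for guaiacol. This choice matters most, because a tenfold underestimate is enough to put a typical sample off the curve.
2. Make one standard solution for plain vials and another for digests, so that both begin near 1:1. The dose is untreated concentration × urine volume, multiplied by the fold increase for digests. At 0.25 ng/mL trisulfide, a plain vial takes 0.5 ng and a digest takes 7.5 ng.
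3. Incubate 2 mL urine, 2 mL acetate buffer and 40 µL enzyme (at least 100,000 units/mL) at pH 5 and 37 °C for 15 hours. Different conditions may change the yield.
4. Dose the standards after digestion, then seal and equilibrate the vials. Reactive standards may behave differently if incubated overnight.
5. Calibrate from 1:5 to 5:1 analyte to standard, and pilot several volunteers and collection times. The starting values have limited support and apply to solvent extraction, so replace them with your own before filling the tray.
6. Keep spare urine for repeats with altered doses, because no single mixture suits everyone.
7. Review ion ratios in digests, where new peaks can overlap trace targets.
8. Follow up odd increases with urine incubated alone, enzyme in buffered water, and a digest with azide. These test aging, reagent background and bacterial growth, respectively.
9. Label the added methional, trisulfide and damascenone "released or formed by treatment," because their origin is unresolved.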